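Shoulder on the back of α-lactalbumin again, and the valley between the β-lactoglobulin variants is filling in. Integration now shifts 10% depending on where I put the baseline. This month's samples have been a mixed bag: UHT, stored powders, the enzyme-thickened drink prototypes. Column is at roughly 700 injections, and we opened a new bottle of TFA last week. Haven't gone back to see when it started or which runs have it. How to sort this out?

My first suspect is the samples, with column wear close behind. To separate them, run a blank, fresh α-lactalbumin and β-lactoglobulin A/B standards (or raw milk), a problem sample and another blank. Compare widths, tailing and the A/B valley with an old standard trace. While those run, sort this month's chromatograms by date and sample type, marking the TFA change and any pressure rise.

- If the standard is sharp and the UHT and powders are affected, it is probably lactosylation and other heat or storage damage, which broaden the peaks and blur the variants. Cleaning won't help, so include the modified forms in the total. Intact LC-MS can confirm it through additions of 324 Da.
- If mainly the prototypes are affected, ask whether the enzyme is transglutaminase. Cross-linked casein may elute under the whey peaks and carry over into later runs, including your second blank. Run those samples last, with washes. Precipitating casein at pH 4.6 should reduce the interference, though you then measure only soluble whey protein. Overlap can hide a real whey loss, so even if the areas look normal, check the monomer bands against an enzyme-free control by SDS-PAGE.
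- If the standard is poor too and the decline was gradual, suspect the column, which is plausible at 700 injections. Replace the guard, check the inlet fitting, and wash with about 20 column volumes of 70% isopropanol at reduced flow. Replace the column if resolution doesn't return.
- If everything changed abruptly last week, especially retention times, remake both eluents with different TFA at your usual concentration. Any examples predating the bottle count strongly against this.

For integration, use one baseline across both β-lactoglobulin variants, with fixed start and end points, and report A plus B. Use a perpendicular drop if you need them separately, since valley-to-valley integration loses area as the valley fills. Split off the α-lactalbumin shoulder consistently and flag those results until you know what it is, then reprocess the month under the same rules.

A frozen aliquot of one raw skim milk in every sequence will make the next episode much quicker to diagnose.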